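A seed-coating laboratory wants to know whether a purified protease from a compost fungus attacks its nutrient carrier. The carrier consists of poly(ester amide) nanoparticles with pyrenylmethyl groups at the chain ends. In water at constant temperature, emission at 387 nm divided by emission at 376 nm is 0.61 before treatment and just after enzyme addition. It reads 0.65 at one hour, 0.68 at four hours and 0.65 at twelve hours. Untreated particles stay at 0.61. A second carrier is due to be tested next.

**Question 1. Do these readings indicate degradation?**

Yes. Expecting a decrease assumes that pyrene starts in a nonpolar core, but this label reports water-like surroundings in the intact carrier. Hydrolysis raises its I_III/I_I. Subtracting the baseline gives 0.68 − 0.61 = 0.07, with no corresponding change in untreated particles.

**Question 2. Was digestion finished at four hours, and did the carrier then recover?**

Neither conclusion follows. A substantial part of the particle population can survive at the maximum, and the subsequent dip may reflect fragments aggregating. The identical readings at one and twelve hours show why the ratio cannot give a percentage degraded.

**Question 3. How should the second carrier be compared?**

Measure both under identical conditions, starting from their intact baselines and sampling often enough to locate each maximum. The carrier that peaks first ranks as faster. This behaviour is established for only a few polymers and conditions, so verify each carrier's response with 2 mM NaOH for 24 hours at 37 °C. Check particle loss by light scattering and cleavage by mass spectrometry.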